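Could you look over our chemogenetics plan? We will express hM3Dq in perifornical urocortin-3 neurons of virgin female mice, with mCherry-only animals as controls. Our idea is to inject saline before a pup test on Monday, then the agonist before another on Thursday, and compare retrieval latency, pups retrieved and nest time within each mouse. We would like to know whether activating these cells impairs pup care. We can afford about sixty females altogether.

The main change I would make is to give the agonist before the first pup encounter. When these cell bodies are activated optogenetically, one earlier unstimulated test is enough to leave virgins retrieving promptly, most likely because they have learned parenting. Your saline Monday could do the same and leave you with a false negative. The evidence concerns light stimulation and retrieval latency, so it needs checking with a drug, and nest time may behave differently.

1. Keep all females pup-naive. Accustom them to the room, handling and saline injections without pups, and do not preselect retrievers.

2. Use agonist, saline, agonist as the core sequence, adapted from a workable optogenetic schedule. Give mCherry mice identical injections. Hold the interval constant, at no less than 24 hours and long enough for the drug to wear off.

3. Since you want a pretreatment reading, use the cohort to find out whether you can have one. Within each virus group, randomise half to a saline session with pups and half to a saline session without pups, ahead of the core sequence. That gives about fifteen per arm.

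4. At a fixed time after each injection, place one or two pups aged one to four days opposite the home-cage nest. End the test five minutes after first contact, removing pups immediately if there is a bite.

5. Record your three outcomes, with latency censored for females that fail to retrieve. Test the group-by-session interaction, as averaging across days could conceal a deficit. By analogy with light stimulation, look mainly to the second agonist session. The intervening saline day is not a pretreatment measure, and acute and cumulative drug effects will remain mixed.

6. Compare the hM3Dq-control difference in that second agonist session between the pup-exposed and pup-free arms.

Base your main conclusion on the females who first met pups under agonist, and keep a saline baseline in future only if it leaves that difference intact.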